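Seeing no gain from extra enzyme, a hasty reader might conclude that an enzyme added to tobacco lysate is already in excess. Its job is to load an unnatural amino acid onto transfer RNA, but loading also happens without it, probably through host enzymes. The added enzyme could be masked, or even dead.

A drug that sends neurotensin receptors into neurons can likewise look unimpressive in fresh brain slices. Many receptors have already left the surface, probably in response to peptide released by cutting, so slices are best rested in a reversible blocker. In both systems, the experimenter offers something that is apparently being provided already.

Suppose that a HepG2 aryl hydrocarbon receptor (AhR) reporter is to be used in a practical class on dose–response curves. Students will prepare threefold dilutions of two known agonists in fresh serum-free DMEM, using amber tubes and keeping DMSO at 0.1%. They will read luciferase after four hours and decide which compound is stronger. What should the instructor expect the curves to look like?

The agonists stand where the added enzyme and the drug stood, while the prior supply comes from the medium, which activates AhR itself. The curves should therefore start high and rise by a small factor, with the lowest doses lost in the baseline. Students would underestimate both compounds. A blocker given beforehand, as in slices, would not solve this, because the unwanted stimulus arrives with the dose.

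Amber tubes are not enough either, as light-protected DMEM can generate about 200–300 times the signal seen in phosphate-buffered saline (PBS). Supplementing with 10% fetal bovine serum reduces it by an amount that changes from run to run. The class should instead rinse the cells and expose them for four hours in warm calcium- and magnesium-free PBS, checking attachment before lysis. A second series should use pure adult human serum, where background is only slightly higher. Each series needs its own vehicle control and its own verdict, since the stronger agonist in PBS can be the weaker in serum.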